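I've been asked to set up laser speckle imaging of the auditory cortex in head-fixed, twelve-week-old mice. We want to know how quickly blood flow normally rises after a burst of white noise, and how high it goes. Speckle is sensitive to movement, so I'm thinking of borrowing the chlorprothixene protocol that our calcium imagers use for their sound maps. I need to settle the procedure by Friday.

Those sound maps tell me less than I'd like. Wide-field calcium stays almost unchanged under chlorprothixene even while sound-evoked arteriolar dilation is severely reduced. Since dilation drives the rise in flow, I could end up recording a drug-weakened response and calling it normal. I can't correct for it afterwards either, because a set of example recordings gives me no typical loss to correct by.

Could I use isoflurane? About 1% would be my choice if I simply needed dilation and couldn't work awake. However, it makes the response bigger and slower to arrive, and size and timing are exactly what I'm after.

Experience with these drugs varies from lab to lab, so I should see what they do here. I'll take a few mice through awake, chlorprothixene and 1% isoflurane sessions on different days, measuring resting width and noise-evoked widening of the same arterioles alongside the speckle signal.

For the main dataset, I'll habituate the mice, log their running so I can flag contaminated trials, and record them awake.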